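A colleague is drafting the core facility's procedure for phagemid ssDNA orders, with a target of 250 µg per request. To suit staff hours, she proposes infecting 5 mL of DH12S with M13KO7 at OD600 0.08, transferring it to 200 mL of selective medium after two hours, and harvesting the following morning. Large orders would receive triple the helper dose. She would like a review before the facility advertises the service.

A quick approval would take a dense morning flask for a productive one, and promise customers DNA that may not be there. With this host and helper, infection below about OD600 0.1 gives several-fold less ssDNA than infection near 0.6. The transfer is the greater risk, since diluting infected cells can reduce an otherwise good yield to nothing detectable. Postponing the transfer until the next day doesn't help, and neither does tripling the helper.

I recommend this replacement:

1. Grow the phagemid-bearing cells in the full 200 mL, with the phagemid's antibiotic, to an OD600 of about 0.6. To suit staff hours, adjust the inoculum or starting time before any helper goes in.
2. Add M13KO7 at 3–5 plaque-forming units per cell. The lower dose comes to roughly 3 × 10¹¹ per flask.
3. Allow the usual infection period, add kanamycin, and shake overnight without diluting.
4. Clear the supernatant, precipitate the particles, and purify and quantify the ssDNA.

One such flask can supply more than 300 µg. Fill larger orders with additional flasks.

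Other groups' experience of these effects is uneven, and customers' backbones may not all respond alike, so the facility should qualify the procedure on its own bench:

1. Infect two 20 mL cultures at OD600 0.1 and two at 0.6, all at a multiplicity of 3.
2. After two hours, dilute a sample of each denser culture fortyfold, as in the draft. Take everything through selection and overnight growth.
3. Precipitate particles from the same volume of each supernatant, treat with proteinase K, and compare the ssDNA on agarose.

If yields are comparable, she can keep her convenient schedule. Otherwise, she should adopt the strongest condition, and set the advertised quantity from a full-size run of it.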